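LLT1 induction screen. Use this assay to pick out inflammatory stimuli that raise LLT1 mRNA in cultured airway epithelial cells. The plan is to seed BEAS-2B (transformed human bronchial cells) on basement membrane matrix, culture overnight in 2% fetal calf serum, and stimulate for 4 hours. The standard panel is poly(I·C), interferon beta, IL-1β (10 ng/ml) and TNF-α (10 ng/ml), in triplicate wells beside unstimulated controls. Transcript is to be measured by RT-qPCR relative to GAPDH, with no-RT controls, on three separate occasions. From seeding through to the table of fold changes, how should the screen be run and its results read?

Run the screen as planned, and score as inducers those stimuli that raise LLT1 on all three occasions, with about twofold as a practical threshold.

Seed equal cell numbers on matrix, culture overnight, and add stimuli or vehicle in the same medium, keeping poly(I·C) and interferon beta doses fixed between runs. At 4 hours, extract RNA, treat with DNase and reverse-transcribe equal amounts. Confirm that no-RT controls are negative and GAPDH is steady. Subtract GAPDH Ct from LLT1 Ct, average the triplicates, and subtract that day's unstimulated value to obtain ΔΔCt. Fold change is 2^(−ΔΔCt). Tabulate each occasion and the geometric mean, testing ΔCt values paired by occasion (n = 3). A negative result applies to that dose and time.

Transformation could mislead if it had disabled or rewired the pathways being tested, but BEAS-2B cells retain double-stranded RNA, interferon and NF-κB responses, and treated and control wells share the same background. Response sizes may differ in primary cells, but the line is well suited to picking out inducers in culture.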